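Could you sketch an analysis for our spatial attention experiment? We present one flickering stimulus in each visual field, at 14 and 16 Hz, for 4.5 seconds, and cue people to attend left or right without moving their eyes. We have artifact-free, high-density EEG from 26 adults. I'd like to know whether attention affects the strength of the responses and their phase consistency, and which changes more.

The decision that matters most is where you test. It is tempting to use each response's contralateral maximum, but attention can have its effect over the ipsilateral hemisphere. Even a maximum picked from pooled conditions could miss it. Since contralateral effects also occur, I would let a cluster-based permutation test search every electrode.

1. Remove the first 0.5 seconds. Detrend and Fourier transform the last four seconds, which hold whole cycles of both frequencies.

2. Let F be one condition's single-trial complex coefficients at a tag. Everywhere on the cap, calculate evoked power as |mean(F)|² and inter-trial coherence as |mean(F/|F|)|.

3. Give each adult four attended-minus-unattended maps, one per stimulus and measure.

4. Build a neighbour list from your montage. Around seven per electrode is workable for 128 channels. Confirm that the list bridges the midline.

5. Calculate paired t-values, keep those with p < .05, and total adjacent values of like sign. Randomly reverse the signs of individuals' complete maps at least 1,000 times, storing the greatest absolute total each time. A cluster is significant above the 95th percentile in absolute value for a single test. For your four, Bonferroni correction requires cluster p < .0125.

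6. To compare measures, convert power to amplitude, average within each cluster, and take (attended − unattended)/(attended + unattended). Selection inflates this ratio, so define each person's electrodes using the other 25.

7. Draw the attended, unattended and difference maps in a row. Simple gain gives a difference resembling the response, while a displaced difference suggests that the topography changed.

If you see displacement, a broadened response is one possible explanation, but it remains untested. Avoid claiming exact borders or cortical sources from a cluster. I would only substitute a fixed region if independent, comparable recordings had already located the attention effect itself.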